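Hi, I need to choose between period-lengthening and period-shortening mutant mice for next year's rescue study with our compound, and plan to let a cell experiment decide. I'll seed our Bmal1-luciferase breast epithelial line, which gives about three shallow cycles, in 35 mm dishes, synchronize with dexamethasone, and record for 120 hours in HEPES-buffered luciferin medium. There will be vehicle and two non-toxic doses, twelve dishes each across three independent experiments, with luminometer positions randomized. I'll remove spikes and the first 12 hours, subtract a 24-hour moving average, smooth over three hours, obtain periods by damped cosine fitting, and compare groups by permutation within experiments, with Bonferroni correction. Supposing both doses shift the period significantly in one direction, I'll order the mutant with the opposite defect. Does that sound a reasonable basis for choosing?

Choosing the mutant requires the direction of the period change to be right, both in the dish and in the animal. Several possible errors are already covered. Randomized positions guard against temperature differences in the luminometer, permutation within experiments respects batch variation, and non-toxic doses make cell death an unlikely explanation. Three-hour smoothing should barely affect a circadian period.

The weak rhythm is more troubling. With about three shallow cycles and the first 12 hours removed, the fit rests on perhaps two or three peaks. A 24-hour moving average is unreliable near the start of the record, where the signal is strongest, and leaves some curved baseline behind. Identical processing might seem to make these errors equal across groups, but that holds only if the compound leaves the trace otherwise unchanged. If it alters baseline drift, waveform or recovery from dexamethasone, a damped cosine can absorb the difference as a period shift of either sign. Faster damping would worsen this by making treated fits depend more heavily on the early transient. Both doses could share the bias, and permutation would establish only that it is reproducible.

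Even a real shift might not transfer. The dish reports the average of weakly coupled cells drifting apart, whereas behavioural period is set by the tightly coupled suprachiasmatic nucleus. Their shared clock machinery makes agreement plausible, but a barely rhythmic breast line is a fragile basis for assuming it.

There is therefore a material risk of ordering the wrong mutant despite a significant result. A reversed answer is not necessarily the likeliest outcome, but it is fairly clear that this experiment cannot exclude one. The cell study should serve as a screen, with one precaution before ordering: confirm the direction in a sustained oscillator, preferably PER2::LUC suprachiasmatic slices, looking for peak times that diverge progressively from vehicle over at least five or six cycles. A constant offset would indicate a phase shift and would justify neither mutant.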